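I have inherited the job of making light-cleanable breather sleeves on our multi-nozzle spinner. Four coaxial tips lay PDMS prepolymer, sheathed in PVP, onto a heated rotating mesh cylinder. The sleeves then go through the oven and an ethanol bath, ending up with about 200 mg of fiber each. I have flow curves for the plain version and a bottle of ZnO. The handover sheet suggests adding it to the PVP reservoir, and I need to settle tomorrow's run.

The silicone is still liquid when it meets the contents of that reservoir. ZnO there could leave me with an airtight tube once the bath takes the PVP away, and extra nozzles or a rotating collector do nothing to prevent that contact. I couldn't trust early images, since the sheath keeps everything looking fibrous. Nor is a trace amount reassuring, as fusion can occur with roughly 1 wt% left behind.

So the reservoir stays particle-free. I'll collect at 100 °C, hold that temperature for 24 hours, and run three ethanol rinses. Only then will I bring in ZnO. Supplying 12% of 200 mg means 24 mg, and dividing by 0.3 mg/mL gives 80 mL of isopropanol. I'll submerge the sleeve on its mesh and arrange for every side to receive 5 mW/cm² at 365 nm for two hours before rinsing and drying.

I have no validation for this geometry, so I'll inspect finished sleeves for merging and compare their flow with several fresh blanks before starting any activity work.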